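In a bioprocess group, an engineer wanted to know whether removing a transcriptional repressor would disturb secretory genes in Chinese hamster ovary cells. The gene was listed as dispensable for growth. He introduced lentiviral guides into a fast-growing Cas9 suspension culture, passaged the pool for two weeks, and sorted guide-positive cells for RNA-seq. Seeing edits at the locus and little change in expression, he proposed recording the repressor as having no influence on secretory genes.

The data describe a two-week-old pool, which may say little about cells lacking the repressor. In dividing cultures, a substantial response can show at days 3–5 and vanish around day 7, even after sorting and for a supposedly dispensable gene. If a fraction f of cells is null and a transcript changes r-fold in them, the pool shifts roughly (1 − f + fr)-fold. Should nulls dwindle to a tenth, a doubling would read as a 10% rise.

He should leave the question open and repeat with harvests on days 3, 4 and 5, giving day 4 priority. He needs three guides, controls collected on the same days, and frameshift and protein measurements for each sample. The earliest signature that reproduces is the one to analyse.

Support for such fading is limited and mixed, and hamster cells may differ, so he should retain a late harvest to test it. A signature that declines along with frameshifts suggests selection. One that declines while the protein stays absent suggests compensation, in which case the late sample usefully describes the adapted state.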